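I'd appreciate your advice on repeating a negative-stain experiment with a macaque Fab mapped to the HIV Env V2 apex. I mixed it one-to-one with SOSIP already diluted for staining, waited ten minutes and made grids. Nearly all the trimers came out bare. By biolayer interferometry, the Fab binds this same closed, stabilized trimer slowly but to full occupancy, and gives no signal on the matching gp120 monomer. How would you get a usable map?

EM shows a Fab on a trimer only if the epitope is accessible and enough sites are occupied when the grid is made. Access is the obstacle for some V2 antibodies, whose sites are blocked by neighboring protomers until Env becomes occluded-open. They tend to appear only on single protomers and to neutralize better without N156. For them, removing that glycan from a stabilized trimer can bring intact complexes into view.

Your Fab saturates the closed trimer and ignores the monomer. It can evidently reach its site, and it needs the assembled apex. There is no reason to remove N156, which antibodies of this kind usually require. The ordinary explanation fits: a slow binder had ten minutes in a dilute mixture with no excess Fab. Keep the antigen and raise the occupancy.

1. Stain an aliquot of trimer alone to make sure that it has survived storage.

2. Form the complex while the proteins are concentrated. Try 10 µg of trimer plus 36 µg of Fab in 100 µL, overnight at 22°C. The higher concentration, Fab excess and longer wait should make the largest difference.

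3. Dilute only when you are ready to make grids. If the Fab comes off during handling, fix the freshly diluted sample for five minutes with 0.08% glutaraldehyde, quench with Tris and concentrate before staining.

4. Collect enough particles to include side views, where an apex Fab is easiest to recognize.

5. Classify and refine without threefold symmetry. Antibodies that need the assembled apex often bind one per trimer, and symmetry averaging would distort that density.

6. Dock a closed trimer model and a Fab, and compare with the trimer-only images to confirm the added density.

If occupancy remains low, use your measured association and dissociation rates to adjust the incubation and handling times, and check that this Fab aliquot is still active.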